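One radioactive spot can make a lipid digest look pure. Yet bee venom phospholipase, used to remove a fatty acid, can also yield lipid lacking its labelled phosphate, probably through a contaminating enzyme. That product goes unseen.

Similarly, hot thiolate meant to strip two methyl groups from a sulfur-bearing biaryl can expel a sulfur and close a ring. The product's NMR symmetry matches the intended compound's. Both treatments perform an extra transformation that the usual readout hides.

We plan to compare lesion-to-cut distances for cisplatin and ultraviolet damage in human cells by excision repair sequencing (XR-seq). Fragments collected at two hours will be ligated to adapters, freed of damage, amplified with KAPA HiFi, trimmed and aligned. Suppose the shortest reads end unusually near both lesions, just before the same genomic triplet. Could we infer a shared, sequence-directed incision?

This plan also assumes that a reactive step does one job, so any by-product would be counted as starting material.

| Case | Intended change | Extra product | False reassurance |
|---|---|---|---|
| Lipid | Remove fatty acid | Unlabelled lipid | One spot |
| Biaryl | Remove methyls | Closed ring | Right symmetry |
| Library | Copy ligated fragments | Shortened copy | Perfect alignment |

KAPA HiFi can amplify fragments lacking a 3′ adapter, probably by mispriming on insert bases matching the adapter's start. Trimming deletes those bases, moving the apparent cut toward either lesion and leaving a common downstream motif. The inference is therefore premature.

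Tabulate the three genomic bases following each read, by strand and read length. If the adapter's first triplet exceeds chance, especially in short reads, discard all reads followed by it, whatever their length. Filter both treatments and the background sites identically, and only then compare distances and motifs.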